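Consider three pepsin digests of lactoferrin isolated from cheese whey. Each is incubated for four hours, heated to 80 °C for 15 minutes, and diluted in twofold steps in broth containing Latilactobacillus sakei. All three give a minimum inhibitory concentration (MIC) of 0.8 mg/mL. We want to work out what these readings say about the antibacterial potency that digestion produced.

Most people would average the readings. However, if heating leaves a fraction f of the activity, each reading equals the unheated MIC divided by f, and so does their average. Limited evidence puts f as low as about one twentieth. Lactoferricin's heat stability cannot establish that f is one, because other components may supply the activity.

To estimate f, split fresh digests, heating half and stopping half with NaOH at pH 8.0. With final pH and salt matched, heated MIC divided by unheated MIC gives 1/f. Repeated ratios of four or more suggest real loss.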